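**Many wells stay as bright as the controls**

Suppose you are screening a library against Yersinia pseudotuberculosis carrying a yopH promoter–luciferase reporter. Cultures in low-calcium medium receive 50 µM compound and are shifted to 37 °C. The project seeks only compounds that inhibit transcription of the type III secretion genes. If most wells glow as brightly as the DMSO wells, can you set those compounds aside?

Yes, provided the plate controls work. A bright well can mislead when the aim is to find secretion inhibitors in general, because a compound can reduce secretion by 30–50% while this reporter stays unchanged. The probable reason is that such compounds reach the promoter indirectly, through feedback that they do not always trigger.

Your project wants only transcription inhibitors. These lower promoter output without any need for feedback, so the reporter measures the property you are selecting for. Work through the plates in the ordinary way.

1. Pregrow the strain in low calcium at 26 °C and dispense it at a uniform density. Keep the DMSO concentration equal in all wells.
2. Include DMSO-only cultures and medium blanks on each plate. Hold a parallel culture at 26 °C as an uninduced reference.
3. After the same time at 37 °C for every plate, read luminescence and optical density. Subtract the blanks, then divide light by density.
4. Check that the induced controls stand well above the uninduced reference. If they do not, check the medium, temperature and virulence plasmid, and repeat the plate.
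5. Express each corrected signal as a percentage of its plate's DMSO mean. Choose a cutoff from the scatter among replicate controls.
6. Retest compounds below the cutoff over a range of doses. Remove those that impair growth or also dim a constitutively expressed luciferase.
7. Confirm by RT-qPCR that the remaining compounds lower secretion gene mRNA.

A compound that reduces secretion while leaving transcription intact is outside this project's scope, so the bright wells need no secretion assay. Set them aside and advance the confirmed reporter hits.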